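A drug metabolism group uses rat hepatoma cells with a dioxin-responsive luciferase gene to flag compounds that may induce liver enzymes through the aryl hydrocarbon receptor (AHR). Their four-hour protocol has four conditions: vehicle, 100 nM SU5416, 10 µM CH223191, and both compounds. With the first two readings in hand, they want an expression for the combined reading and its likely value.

Measure blockade separately for each agonist by titrating CH223191 against it, with 1 nM TCDD as the sensitive control.

Light equals background plus induction. Agonist alone (A) minus vehicle (V) gives induction. The antagonist sets background B and spares a fraction f, so the combination is C = B + f(A − V), and f = (C − B)/(A − V).

Molar excess cannot supply f, which depends on the ligand. For SU5416, guess 0.8 to 1, putting C near A although activation requires AHR. Reports are mixed, so verify f in your rat line, and test dependence with AHR-deficient cells.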